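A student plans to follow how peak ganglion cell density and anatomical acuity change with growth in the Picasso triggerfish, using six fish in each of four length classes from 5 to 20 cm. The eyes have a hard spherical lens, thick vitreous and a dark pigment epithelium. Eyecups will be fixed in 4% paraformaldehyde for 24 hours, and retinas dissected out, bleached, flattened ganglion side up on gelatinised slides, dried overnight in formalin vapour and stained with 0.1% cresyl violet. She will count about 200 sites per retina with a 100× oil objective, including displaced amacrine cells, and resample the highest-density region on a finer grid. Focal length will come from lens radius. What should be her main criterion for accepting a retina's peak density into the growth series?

The conventional criterion would be a coefficient of error below about 0.1. With 200 sites she will probably meet it, but it describes sampling precision across the retina, and she could meet it while consistently missing cells at the peak.

Shrinkage is the next candidate, since it inflates density. However, a retina stuck to gelatin usually shrinks little in area, mostly at the margins and cuts, so it matters chiefly if the peak lies there. Including displaced amacrine cells makes acuity an upper estimate, but they are usually a small share in the densest region. Lens radius is a reasonable basis for focal length with a spherical fish lens, and the finer grid should locate the peak adequately.

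What concerns me more is whether she can see every cell there. Bleaching clears pigment but can also weaken Nissl staining. Residual vitreous lies directly over the ganglion cells, and once fixed and dried it can keep stain out or take up stain itself. Drying secures the retina but also collapses its thickness, pressing together cells that may lie in several tiers at the peak. A 100× objective cannot recover unstained cells, and may not separate flattened, overlapping ones. These losses need not be equal across her series, because small fish will probably have smaller, more crowded cells, while vitreous removal and bleaching time may vary with eye size. An undercount could therefore alter the growth trend itself, or displace the apparent peak to a more readable neighbouring area.

I can't say that this will happen, but I'm fairly confident about the criterion. She should accept a peak only when the densest region and its surroundings are intact and evenly stained, with individual cells distinguishable through the full depth of the ganglion cell layer. Before processing the whole series, she should confirm that this is achievable in one retina from each of the smallest and largest classes.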